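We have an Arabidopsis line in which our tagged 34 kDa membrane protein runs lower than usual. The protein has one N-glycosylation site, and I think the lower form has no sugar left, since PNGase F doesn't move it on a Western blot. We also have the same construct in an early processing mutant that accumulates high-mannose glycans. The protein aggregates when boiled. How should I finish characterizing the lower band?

Run Endo H and PNGase F digests of the high-mannose form side by side, to test whether your gel distinguishes one sugar from none. Endo H leaves one GlcNAc, whereas PNGase F removes the whole glycan. That 0.2 kDa sounds invisible, but it can produce a visible gap at this size. Your negative digest is inconclusive, because a small shift may be unresolved, and both single GlcNAc stubs and plant core α1,3-fucosylated glycans resist PNGase F.

Denature in 1% SDS at room temperature, dilute into digestion buffer, and add nonionic detergent before PNGase F. Digest to completion. Load untreated reference, Endo H product, PNGase F product and your unknown in that order, aiming for thin, equally intense bands. Look for a clear drop followed by a slight one.

If the slight step is reproducible, alignment with the PNGase F product supports complete deglycosylation, while a higher position suggests residual sugar. If it is absent, your gel cannot decide. Evidence for this resolution comes from one protein, and PNGase F's conversion of asparagine to aspartate may also affect mobility. Identify any remaining sugars by mass spectrometry.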